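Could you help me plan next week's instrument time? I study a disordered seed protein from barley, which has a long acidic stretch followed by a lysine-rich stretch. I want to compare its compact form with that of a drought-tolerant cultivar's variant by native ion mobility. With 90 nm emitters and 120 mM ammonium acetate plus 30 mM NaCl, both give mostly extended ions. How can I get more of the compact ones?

Exchange both proteins into about 20 mM ammonium acetate without NaCl, provided they stay soluble. Salt screens the attraction between those acidic and basic stretches, so the chains open and spray as extended, highly charged ions. Sodium adducts will not make up for that. Ammonium acetate screens too: counting all ions in I = ½Σcᵢzᵢ², you are at 150 mM. Evidence across proteins is thin, so run both solutions with identical tips and gentle settings, and compare compact fractions over all charge states, weighted by intensity.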